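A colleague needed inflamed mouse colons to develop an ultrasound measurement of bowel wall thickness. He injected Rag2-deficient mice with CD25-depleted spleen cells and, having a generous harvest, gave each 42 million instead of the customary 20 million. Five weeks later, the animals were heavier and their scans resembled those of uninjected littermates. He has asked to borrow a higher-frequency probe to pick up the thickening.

Check histology before changing probes, because these colons may be normal. Purified CD4 cells still cause colitis at high doses, but spleen mixtures can become protective. Around 6 million conventional CD4 cells can restore regulation when accompanied by B cells and Foxp3+ cells that lack CD25. He should multiply his viable count by the CD4+CD25− fraction; at 15%, he delivered 6.3 million. For the repeat, aim for 3 million, roughly 20 million splenocytes. Since support for this boundary is slim, include both doses and examine sections at four weeks.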